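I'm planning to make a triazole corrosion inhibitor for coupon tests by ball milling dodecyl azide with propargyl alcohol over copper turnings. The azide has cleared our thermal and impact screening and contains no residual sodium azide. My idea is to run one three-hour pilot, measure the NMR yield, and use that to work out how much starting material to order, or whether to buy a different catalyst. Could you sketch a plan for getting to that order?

Run the pilot with and without 1.0 equivalent of sodium ascorbate (5.0 mg per 0.025 mmol of alkyne), measuring yields against an NMR internal standard at three and eight hours. For a bulky tetraphenylethene pair over copper mesh, ascorbate roughly triples the three-hour yield, and continuing to eight hours more than doubles that. Your reactants and turnings may respond differently, but a lone short pilot risks badly underselling them. Retain each change that clearly helps. If both eight-hour yields are low, buy another copper source; otherwise, base your order on the winning conditions.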